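To discover how colony shape affects gene expression, yeast biologists can turn fluffy colonies smooth by deleting the adhesion gene FLO11. Many genes respond, possibly through feedback signalling, yet deleting CIS3 gives equal smoothness with few changes. Tools bring their own damage, and the gentlest one that does the job gives the fairest estimate.

Protein engineers face a similar choice.

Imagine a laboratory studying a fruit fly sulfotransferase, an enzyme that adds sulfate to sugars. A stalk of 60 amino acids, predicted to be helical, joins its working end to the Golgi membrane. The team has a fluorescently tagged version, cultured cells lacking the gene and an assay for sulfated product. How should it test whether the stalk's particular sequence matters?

Substituting a flexible glycine-serine chain erases the sequence as surely as deleting FLO11 smooths a colony. But it also changes how the enzyme is held, and any harm from that would make the sequence look vital. The team needs its equivalent of CIS3, the least disruptive substitute.

Using 60 amino acids again doesn't guarantee that, or even preserve length, because a loose chain can stretch over twice as far as a helix. Tethers can be too long as well as too short, and a half-sized one can outperform the numerical match. Whether this fly enzyme behaves that way needs checking. The team should order chains of about 4, 33 and 60 amino acids, compare activity per amount of enzyme with the original, and draw its conclusion from the chain that works best.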